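**ICG's photoacoustic spectrum in PTFE tubing differs from its cuvette spectrum**

When you test a photoacoustic scanner or build an unmixing reference, it is natural to fill a tube with indocyanine green (ICG) and expect its cuvette absorption spectrum. In narrow PTFE tubing, however, ICG's photoacoustic spectrum is about 20 nm redder, and its two bands, near 720 and 780 nm in the cuvette, are closer in height. Its relative amplitude also differs from what its absorbance predicts. Its cross-section is a ring, while copper sulfate and nickel sulfate in identical tubes form more uniform discs.

The mismatch is specific to the ICG sample and is not a scanner-wide error in wavelength or pulse energy. Nickel sulfate in the same scan matches its own cuvette spectrum.

The ring likely reflects ICG adsorbing to PTFE. The redshift and more equal bands fit ICG's known aggregation behavior. Aggregation on the wall may explain them, but this isn't established, and the dye's own response to intense laser pulses could be responsible instead.

Scanning sulfate standards beside the dye works to separate scanner error from a sample-specific change, though it cannot distinguish the container from the dye itself. Fill identical tubes with ICG, 99.2 mM copper sulfate, nickel sulfate and water. Match the absorbers to a peak optical density of 1 per centimeter and record their cuvette spectra, A(λ). Segment each tube and subtract the background to obtain its mean signal, S(λ), then normalize using P(λ) = S(λ) × A_copper(λ) / S_copper(λ). Copper matches by construction, so judge the scanner by nickel.

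Expect the ring and shift with 26.5 μM ICG in 0.81 mm bore PTFE at 25 °C, scanned on a TriTom from 690 to 890 nm in 10 nm steps at 80 mJ per pulse. Don't assume that the shift is the same, or absent, with other concentrations, tubes, pulse energies or organic dyes, or with protein-bound, encapsulated or circulating ICG. Do not apply 20 nm as a fixed correction.

Before trusting a dye's curve, compare it with the same solution's cuvette spectrum and inspect its cross-section beside the sulfates, without treating a filled disc alone as validation. If you find a ring and a shift, flush the tube with water and rescan for retained dye. Another tube material is the first thing to try, followed by fresh dye at lower pulse energy, though neither is a proven remedy.

If nickel matches and ICG does not, leave the scanner's calibration alone and do not adopt the tube curve as a reference for free ICG.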